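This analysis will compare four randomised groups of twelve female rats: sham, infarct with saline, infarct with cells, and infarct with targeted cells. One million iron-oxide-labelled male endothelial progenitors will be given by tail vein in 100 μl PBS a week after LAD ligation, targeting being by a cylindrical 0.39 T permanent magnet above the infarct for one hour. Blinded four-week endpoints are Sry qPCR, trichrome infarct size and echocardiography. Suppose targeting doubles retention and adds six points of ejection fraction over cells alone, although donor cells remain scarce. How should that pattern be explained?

Your retention measure is the first thing to consider, because iron can outlast the cells that carried it. Sry qPCR avoids that difficulty: DNA from dead cells is degraded far sooner than four weeks, so the signal reasonably represents male cells still present. It is a late snapshot, though. Lung trapping, poor survival in the infarct and possibly a response to male antigens all keep numbers low, and considerably more cells were probably present during the first few days.

You might also ask whether the field helps the heart or the cells independently of its pull on the particles, since you have no magnet-only group. To explain your result, one hour of a static 0.39 T field would have to double donor persistence and improve function a month later. Such a field does not heat tissue, and its effects on blood flow and cell chemistry are very small, whereas its gradient exerts a direct force on iron-loaded cells. A magnet with unlabelled cells would test this formally, but it is not a serious rival explanation.

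That leaves the apparent mismatch between few cells and six points of ejection fraction. Scarce endothelial progenitors cannot supply meaningful contractile muscle or build much of the vasculature themselves. They can, however, release factors that act on many host cells, encouraging vessel growth, protecting stressed border-zone myocytes and limiting adverse remodelling. Those changes can persist after most donor cells have gone.

I would explain the pattern as magnetic capture increasing the early local cell dose, with the extra recovery most likely arising through paracrine effects on host tissue. Smaller trichrome scars would fit that account. Report improved retention and function as your findings, and paracrine action as the likely mechanism, since these endpoints do not measure it directly.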